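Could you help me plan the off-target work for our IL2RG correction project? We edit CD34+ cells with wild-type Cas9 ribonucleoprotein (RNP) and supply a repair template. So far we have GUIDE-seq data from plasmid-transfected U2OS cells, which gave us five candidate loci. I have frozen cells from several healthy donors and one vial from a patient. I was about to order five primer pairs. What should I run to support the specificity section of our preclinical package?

Expand the panel before you order. Although prolonged plasmid expression generally produces more off-target editing, U2OS cells are not a worst case for every locus. Infrequent breaks can escape tagging, and differences in chromatin, repair or delivery may change which sites are most susceptible. Your five loci could all be clean in CD34+ cells while others carry indels.

1. Search the genome for similar sequences with COSMID or an equivalent tool. Start by permitting three or fewer mismatches across the 19 bases nearest the PAM.
2. Merge the output with your five loci, and budget for dozens of amplicons. Do not discard a prediction because it showed nothing in U2OS cells.
3. Edit CD34+ cells with the nuclease, dose and delivery planned for treatment, and deep-sequence the entire merged panel. This step and the previous one matter most.
4. Sequence unedited cells from the same donor to establish background at each locus. Relevant signals may be well below one percent, so determine your detection limit.
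5. Repeat weak positives in independent donors, including the patient if material allows.
6. If editing is confirmed, try high-fidelity Cas9 and resequence the affected loci. Verify that on-target indels, template integration and viability hold up. Do not count on a shortened guide, which may help at some loci only.
7. Report how you chose the candidates, how many you tested with each nuclease, and the lowest frequency you could detect.

The evidence behind this advice is narrow. It establishes that misses happen, without showing how often or that prediction is generally better, so keep both lists and see which supplies your own positives. Finally, acknowledge in the package that the combined panel is not exhaustive, that short amplicons overlook large deletions and rearrangements, and that an indel does not by itself establish functional harm.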